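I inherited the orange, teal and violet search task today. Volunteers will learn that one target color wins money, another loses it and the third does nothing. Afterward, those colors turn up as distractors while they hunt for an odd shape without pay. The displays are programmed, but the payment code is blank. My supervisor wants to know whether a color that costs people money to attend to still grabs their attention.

Above all, I must attach the loss to correct responses and score every error or timeout as zero. A correct loss response will cost 10¢ on 80% of trials and earn 10¢ otherwise. Gain reverses those odds, and neutral pays nothing.

My instinct was to fine misses more heavily to keep people trying. But paying 10¢ to escape a 20¢ fine leaves them 10¢ ahead, so I would be rewarding attention to that color. If I say only that money can be won or lost, they should largely keep responding anyway.

Loss accuracy will probably sag a little. To equalize selections, I'll always show the color with the fewest correct responses, settling ties at random.

At test, I'll confirm gain capture against the trained neutral color, compare gain with loss, and use a Bayes factor for loss versus neutral.

Finally, I'll ask what made them win or lose. Deliberate skippers must spot the color first, so withholding predicts loss capture, especially in those who mention color. Seeing neither pattern would weaken that account without eliminating it.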